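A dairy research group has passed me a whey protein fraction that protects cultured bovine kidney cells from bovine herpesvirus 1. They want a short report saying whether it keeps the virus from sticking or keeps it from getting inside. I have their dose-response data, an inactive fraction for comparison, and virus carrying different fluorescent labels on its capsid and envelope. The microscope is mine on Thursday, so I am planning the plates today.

The usual first move is to bind virus on ice and treat equal counts as proof that attachment is spared. That could measure tethering alone and hide a twofold loss at 37°C. I will therefore add warm plates, with 20 minutes of pretreated virus and 100 minutes of virus-free medium containing the same whey fraction. After fixing, without protease stripping, I will compare total particles per cell for attachment and, separately, the share of envelope-free capsids for penetration. The precedent is slim, so early samples will help me distinguish poor retention from degradation.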